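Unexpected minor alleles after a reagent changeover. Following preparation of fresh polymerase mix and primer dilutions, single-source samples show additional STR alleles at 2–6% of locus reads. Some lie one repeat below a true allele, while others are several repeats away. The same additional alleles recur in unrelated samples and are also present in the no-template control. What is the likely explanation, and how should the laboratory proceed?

The likeliest explanation is contamination introduced during the changeover, either by earlier PCR products or by genomic DNA. Stutter may contribute to alleles one repeat short, but cannot explain the same alleles appearing in unrelated samples and the no-template control.

1. Hold results obtained since the changeover and quarantine the new mix, primer dilutions and diluent.
2. Compare the extra alleles with recent samples, positive controls and staff profiles. A coherent profile across loci suggests one DNA source or its library, while a mixture or a few affected loci favours amplicon carryover.
3. Run no-template controls in triplicate with trusted reagents, substituting one new component at a time, and include all-new and all-trusted sets. Prioritise the water or TE, since it may be common to both preparations.
4. Replace the implicated component, or all the working solutions if that is cheaper. Clean with fresh 10% bleach followed by water, and prepare single-use aliquots with filter tips in the pre-PCR area.
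5. If every set remains positive, test the primer stocks and index primers. Sequence a blank with previously unused unique dual indexes to check for read misassignment.

Once blanks are clean and a known control types correctly, reamplify affected samples from their extracts, re-extracting any that received the suspect diluent. Raising the calling threshold would only hide the contamination.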